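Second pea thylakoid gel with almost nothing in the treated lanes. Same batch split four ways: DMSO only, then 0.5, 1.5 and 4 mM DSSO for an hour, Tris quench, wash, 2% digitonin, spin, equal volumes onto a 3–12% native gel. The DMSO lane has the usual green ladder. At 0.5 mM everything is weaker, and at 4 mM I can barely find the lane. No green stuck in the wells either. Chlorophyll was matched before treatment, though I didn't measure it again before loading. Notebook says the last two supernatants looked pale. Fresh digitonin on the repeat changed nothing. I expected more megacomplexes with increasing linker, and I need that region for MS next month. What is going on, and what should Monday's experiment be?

Most likely you're crosslinking the thylakoids into a network that digitonin can't dissolve, then discarding it in the spin. Pale supernatants, dose dependence and clean wells all fit. Try extracting with SDS and letting the crosslinks hold the assemblies together, since dodecyl maltoside tends to recover mainly smaller ones. Less likely, you're losing membranes during the wash, which a harder spin would fix.

On Monday, try 0, 0.25, 0.5, 1 and 2 mM DSSO for your usual hour, with matched DMSO and chlorophyll concentration. Split each between 2% digitonin and 1% SDS for 20 minutes at room temperature. Measure chlorophyll in 80% acetone after the wash, then in each supernatant and pellet. Low recovery after washing means handling loss, while a growing share in the pellet confirms insolubility. Load equal chlorophyll, but remember that loading more of a poor extract won't restore the missing complexes. Run the SDS extracts on a separate gel, ideally large-pore, with 0.1% SDS in the cathode buffer and no Coomassie.

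Alongside, solubilize untreated membranes with digitonin in an amine-free buffer such as HEPES, without aminocaproic acid. Spin, crosslink the supernatant with 0.1, 0.25 and 0.5 mM for 30 minutes on ice, then quench and load. This is your fallback for MS, though it only captures associations that survive detergent.

Take forward the condition with the most megacomplex signal in a pilot MS run, since SDS lanes can stain deceptively faintly. SDS is less certain with DSSO and pea thylakoids than with DSBU and whole chloroplasts, so confirm that the signal depends on linker, check for linked subunits by SDS-PAGE, and treat masses as apparent. If extraction stays poor, try 0.05–0.25 mM for 10 minutes on ice, or unstack the membranes in magnesium-free, low-salt buffer before crosslinking, accepting that this changes their organization. Keep the pellets, since you can digest them for crosslink MS too.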